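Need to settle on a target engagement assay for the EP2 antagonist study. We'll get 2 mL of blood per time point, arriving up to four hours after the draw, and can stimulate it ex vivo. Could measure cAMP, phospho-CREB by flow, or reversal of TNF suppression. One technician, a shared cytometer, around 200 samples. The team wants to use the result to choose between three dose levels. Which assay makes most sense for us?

I'd choose reversal of TNF suppression in whole blood, because you can freeze the plasma and batch the ELISAs.

1. Collect into heparin, transport at room temperature and standardize the delay to stimulation.
2. Run duplicate 200 µL wells: unstimulated, LPS alone (100 ng/mL), and LPS after 30 minutes with an EP2 agonist such as butaprost free acid, near its IC80 for TNF. Minimize dilution to preserve drug binding.
3. Incubate for four hours at 37°C, then freeze the plasma.
4. Calculate percentage reversal against each subject's predose suppression.

First, pilot several donors to confirm the assay tolerates four hours' delay and separates your expected exposures. Include full agonist curves with and without antagonist, since TNF suppression may need little cAMP and excess agonist could hide partial blockade. If all three exposures give full reversal, raise the agonist concentration.

Phospho-CREB is the fallback if TNF proves too variable, though it needs precise timing and cytometer access. Give it its own agonist curve, as phosphorylation can fall while function holds. Whole-blood cAMP is too transient and noisy here.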